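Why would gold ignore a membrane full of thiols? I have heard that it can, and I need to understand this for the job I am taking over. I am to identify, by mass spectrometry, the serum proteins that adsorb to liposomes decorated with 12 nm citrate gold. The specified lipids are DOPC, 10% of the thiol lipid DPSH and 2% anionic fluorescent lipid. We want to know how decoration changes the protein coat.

The cause is charge. Citrate gold is negative, and so is this membrane, partly through DPSH's own phosphate. They repel, and the gold stays free. After plain mixing, I would be profiling proteins from bare vesicles and loose particles.

Making the vesicles positive gets the gold attached. Using 25% cationic DOTAP by mass leaves them positive, which could itself alter protein adsorption, so temporary acidification suits my question better.

I will bring 9 mg/mL vesicles to a positive zeta potential with 1 M HCl. Two 50 µL portions, 3 min apart, go into 220 µL of gold at about 1 mM atoms. After 2 h of stirring comes overnight dialysis against 1 L of 10 mM Tris at 6 °C.

Light scattering is the main evidence behind this route, so I will require a plasmon red shift as well as a Z-average gain of roughly 15–45 nm, low polydispersity and no free-gold peak. Any claim of covalency must wait for a thiol-free control. I will give serum only to batches that pass, alongside gold-free vesicles acidified and dialyzed identically.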